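When an identification rule is carried into new surroundings, it may capture populations that its makers never met.

Antibody to the protein Ly6G, for instance, is a standard means of eliminating mouse neutrophils. During allergic lung inflammation, eosinophils can display that protein as well and decline with treatment, probably as direct targets. An effect attributed to one immune cell may then belong to another.

Counting suffers in the same way. Among immune cells washed from a resting mouse's abdomen, the supposed macrophage marker CD115 also picks up apparent dendritic cells. A second stain divides the mixture, and the proportions must be measured in every animal.

**Worked case**

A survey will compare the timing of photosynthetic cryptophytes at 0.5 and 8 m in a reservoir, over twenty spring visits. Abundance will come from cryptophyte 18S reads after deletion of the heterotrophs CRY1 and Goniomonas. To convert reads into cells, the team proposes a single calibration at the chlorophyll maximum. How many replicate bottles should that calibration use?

Replication matters only if the rule selects the same population throughout. Here genus assignment takes the place of the surface protein, and colourless cryptophytes that of the unintended immune cells. As between mice, the mixture can vary between samples. A factor obtained when phototrophs flourish would convert pre-bloom heterotrophs into algae, and could invent a difference in timing between depths.

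Deleting the two known heterotrophs does not isolate phototrophs. Other aplastidic cells can be plentiful and probably carry the names of photosynthetic genera, although the evidence is slender. Nor can cell percentages be used to divide up reads. The bottles should therefore be spread over all twenty visits and both depths. In each, score cells labelled with a general cryptophyte probe for chloroplast autofluorescence. Divide the plastidic count by all DAPI-stained eukaryotes, multiply by eukaryotes per millilitre, and compare timing on those curves.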